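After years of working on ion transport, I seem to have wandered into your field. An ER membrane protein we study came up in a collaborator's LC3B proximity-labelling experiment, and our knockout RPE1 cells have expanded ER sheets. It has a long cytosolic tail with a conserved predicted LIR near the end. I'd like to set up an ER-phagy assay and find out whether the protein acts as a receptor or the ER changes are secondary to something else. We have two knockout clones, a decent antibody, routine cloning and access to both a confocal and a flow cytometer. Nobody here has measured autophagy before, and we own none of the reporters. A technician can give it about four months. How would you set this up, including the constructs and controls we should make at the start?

I'd use the doxycycline-inducible ssRFP-GFP-KDEL reporter from Addgene and ask whether a LIR mutant rescues your knockouts. Lysosomes quench GFP but spare RFP, so flow cytometry measures ER delivery. Check selection markers first, since hTERT-RPE1 cells are often puromycin resistant.

Start with these:

- Put the reporter into parental cells and both clones as lentiviral pools.
- Make untagged wild-type, LIR-mutant and empty-vector rescues, changing both key LIR residues to alanine. That often suffices, but flanking residues may sustain binding, so if the region is disordered, also make a ten-residue deletion starting just before the aromatic residue. Match endogenous expression using your antibody, and check ER localization.
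- Get FIP200 siRNA to establish autophagy dependence, and FAM134B cDNA as a positive control.
- Obtain GST and GST fusions of all six LC3 and GABARAP proteins for pull-downs, since a mutant that loses LC3B may still rescue through the others. Prefer the smallest change that strongly reduces every interaction.

Allow six weeks for lines and binding tests, two for piloting, and the remainder for three replicates and imaging. Induce for 24 to 48 hours, then compare live cells fed or starved in EBSS for six to eight hours, setting gates with 100 nM bafilomycin controls. If shifts are small, starve overnight or blot for free RFP.

A receptor should bind through its LIR, undergo lysosomal degradation itself, and need the LIR to restore flux. If a mutant that binds none of the six corrects the sheets equally well, favour a structural or transport role. Also blot LC3B with and without bafilomycin to exclude a general autophagy defect, and check BiP and XBP1 splicing, because ER stress alone expands sheets.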